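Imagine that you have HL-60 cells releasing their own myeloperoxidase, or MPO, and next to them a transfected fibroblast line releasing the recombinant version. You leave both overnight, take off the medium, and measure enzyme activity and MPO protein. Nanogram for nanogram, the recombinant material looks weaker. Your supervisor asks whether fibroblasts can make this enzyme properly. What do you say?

You say that you can't tell yet. All night, those cultures generated hydrogen peroxide, which kills MPO to a different extent in each line. Your ELISA counts the casualties along with the survivors, and nothing you add afterward revives them.

So grow both again with catalase, starting around 0.5 µM and adjusting until specific activity stops climbing in both. Add more at harvest. Then catch MPO on an antibody-coated plate and wash, or catalase will steal your assay's peroxide. If the gap closes, you were measuring damage done in the dish.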